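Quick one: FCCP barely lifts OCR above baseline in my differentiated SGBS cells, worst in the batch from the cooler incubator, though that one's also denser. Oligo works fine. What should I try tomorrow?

Titrate the FCCP tomorrow, separately for each batch. The likeliest problem is too little free drug, since lipid-rich cells soak it up and a denser culture gets less per cell. Try final concentrations of 0.5, 1, 2, 3 and 4 µM from a fresh aliquot, with at least three wells each. A response that keeps climbing means you were underdosing, while a spike followed by a fall suggests too much. Leave out serum and BSA, which bind FCCP and can push the dose you need much higher.

Before setting up, open the raw oxygen traces from the last run, because density is my second suspect. If oxygen plunges during each measurement, flattens out or fails to recover on mixing, the wells are oxygen limited and more FCCP won't help. Shorten the measurement to two minutes, mix for longer and use your least dense wells. Working oligomycin doesn't rule this out.

Next comes fuel supply. Use 10 mM glucose, 2 mM glutamine and 1 to 2 mM fresh pyruvate at pH 7.4. Give a few wells FCCP without oligomycin as well, since prior oligomycin can depress the maximum. If those respond better, take your maximum from them.

Don't read a temperature effect into the cooler batch yet, because it differs in density too. Give both batches the same 45 to 60 minutes of equilibration, count nuclei afterwards, and compare absolute basal and maximal OCR per cell. Assaying at 37°C can also push adipocytes kept several degrees cooler for days close to their ceiling, shrinking the lift and hiding a higher maximum. That's uncertain in SGBS, so if only the cooler batch stays flat after titration, rerun both at its culture temperature. For the next differentiation, match the seeding and only split temperatures once the cells have differentiated.

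If nothing lifts OCR, try BAM15 at roughly 2 to 10 µM, which usually has a wider working range. Failing that, permeabilize the cells and supply pyruvate, malate and ADP. A strong response would point to fuel supply as the limit in intact cells.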